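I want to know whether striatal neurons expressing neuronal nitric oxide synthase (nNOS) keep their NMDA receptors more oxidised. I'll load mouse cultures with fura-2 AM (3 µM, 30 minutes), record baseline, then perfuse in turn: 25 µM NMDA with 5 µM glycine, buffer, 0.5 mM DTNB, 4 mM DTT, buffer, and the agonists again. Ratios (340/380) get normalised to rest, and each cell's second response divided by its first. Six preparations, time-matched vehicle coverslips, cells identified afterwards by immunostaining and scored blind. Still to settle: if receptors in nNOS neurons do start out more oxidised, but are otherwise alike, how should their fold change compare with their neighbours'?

Let's follow the receptor's redox state through to the number. The first NMDA pulse samples the native state. DTNB then oxidises the accessible sites, and DTT reduces them, including those DTNB just oxidised. After the wash, both cell types should be similarly reduced. Since reduction potentiates the receptor, we are dividing a common high response by a native one that is smaller in more oxidised cells.

Next, calcium enters and binds fura-2. Could the reagents shift resting calcium or fluorescence? DTNB and its yellow product absorb excitation light, but they wash out before we measure again. A lingering baseline shift would have to differ between neighbouring cells and rival the redox effect to reverse our ranking. That is unlikely, and we would see it before the second pulse. Dye loss and rundown are tracked by the vehicle coverslips, while differences in loading largely cancel in the ratio.

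So we expect a larger fold change in nNOS neurons. For illustration, if they start at 50% of the fully reduced response and their neighbours at 80%, we get 2.0 versus 1.25, taking each response as the rise above its preceding baseline. Their first responses should be smaller and their second responses about the same as their neighbours'.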